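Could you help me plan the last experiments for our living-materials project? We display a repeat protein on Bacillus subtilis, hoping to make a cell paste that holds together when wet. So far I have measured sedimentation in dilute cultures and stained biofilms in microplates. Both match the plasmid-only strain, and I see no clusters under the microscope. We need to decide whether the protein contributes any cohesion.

Cells that never clump in suspension can still be hard to separate once packed. Your dilute cultures cannot reveal this, and microplate staining depends on surface attachment, so I would measure release from a pellet.

Begin with the control alone, since experience with this assay is limited. Dilute a late exponential culture in medium to OD600 0.5, and centrifuge 5 mL in a 15 mL tube (five minutes, 3,200 × g, 4 °C). Above all, leave both pellet and liquid as they are. Roll at room temperature and 33 rpm, taking top samples for OD600 at 0, 30, 45, 60, 90 and 120 minutes. Adjust the spin and schedule until turbidity climbs gradually.

Next, run both strains in identical tubes on three separate days. Multiply each time interval by its mean OD, sum the products, and compare these areas by ANOVA with Tukey's test. Bacillus can lyse, so finish by checking fully resuspended OD. A lower area with equal totals suggests cohesion, although packing or sticking to the tube could contribute.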